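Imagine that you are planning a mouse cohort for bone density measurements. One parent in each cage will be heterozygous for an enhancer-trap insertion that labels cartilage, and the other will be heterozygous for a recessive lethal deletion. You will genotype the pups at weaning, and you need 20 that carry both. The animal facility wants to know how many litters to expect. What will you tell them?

Most of you would say that a quarter will carry both, and request enough litters for 80 pups. You have just assumed that the labeling chromosome is harmless opposite the deletion. But an enhancer trap lands somewhere, and its chromosome may act as a mutant.

Fly genetics offers a warning. Nothing in the name 109-30-Gal4 tells you that it is inserted in *sickie*. It fails to complement the lethal allele sick^NP0608, so two CyO-balanced stocks give few or no adults with both, instead of one third. The account of that failure is brief, and survivors remain possible.

That doesn't tell us what your mice will do, so check. Find the insertion's host gene and ask whether the deletion affects it. Then breed on a small scale and genotype the weanlings. With full viability, your chance of seeing no double carriers among n pups is (3/4)^n. Score enough to make that small, and examine the animals too.

Tell the facility that the small cross comes first. If it gives healthy double carriers, size the cohort from their frequency. If it gives none, change the design.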